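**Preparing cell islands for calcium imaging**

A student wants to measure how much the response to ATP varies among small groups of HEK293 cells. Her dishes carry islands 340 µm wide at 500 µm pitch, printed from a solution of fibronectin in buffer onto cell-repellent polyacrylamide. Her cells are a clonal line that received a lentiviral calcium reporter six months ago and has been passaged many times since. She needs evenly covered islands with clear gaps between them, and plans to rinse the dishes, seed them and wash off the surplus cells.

Her plan is sound. Rinsing becomes a concern when different lentiviral vectors have been dried onto neighbouring islands. On those arrays, a wash before or just after seeding can increase cross-contamination, perhaps by moving vector or cells that carry it, so the default is to seed unrinsed and keep the same medium. Here the print contains only fibronectin, and every cell already carries the same integrated reporter. There is no vector to spread, and a cell that changes islands brings nothing different with it. Ordinary micropattern seeding applies.

1. Rinse the patterned dish with sterile phosphate-buffered saline to remove unbound protein, and then with complete medium.
2. Prepare a single-cell suspension, since clumps settle unevenly and can bridge the gaps.
3. Distribute the suspension evenly across the dish, at a density that leaves the cells room to grow.
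4. Incubate at 37 °C and 5% CO₂. Inspect after about an hour, and allow longer if cells on the islands still move when the dish is gently tilted.
5. Wash away unattached cells with warm medium. Pipette slowly against the wall and keep the surface wet, because HEK293 cells adhere weakly.
6. Check the gaps under phase contrast, and repeat the wash if many floating cells remain.
7. Return the dish to the incubator in fresh medium. Image once the islands are covered, usually within one to three days. By about the fourth day, the cells tend to form mounds that detach easily.
8. Record a baseline, add ATP, and calculate each island's response as (F − F₀)/F₀, where F is its background-subtracted fluorescence and F₀ is the baseline value.

If the wash leaves islands patchy, she should lengthen the attachment period or pipette more gently. She has no reason to omit it for the sake of construct identity.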